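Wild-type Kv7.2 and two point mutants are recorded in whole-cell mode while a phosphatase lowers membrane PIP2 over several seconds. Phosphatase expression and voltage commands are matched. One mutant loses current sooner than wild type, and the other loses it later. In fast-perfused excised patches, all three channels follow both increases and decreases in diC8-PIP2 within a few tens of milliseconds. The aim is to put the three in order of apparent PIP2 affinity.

Let b be the occupied fraction of a simplified binding site and P the PIP2 level. Then db/dt = kon × P × (1 − b) − koff × b.

When exchange is slow relative to depletion, b lags behind P. A mutant can then decay slowly despite needing more lipid, and the direction must come from basal current density and PIP5K rescue. Here, every channel responds in both directions far faster than PIP2 falls. The lag is negligible, so b = P/(P + K), where K = koff/kon.

Take current as proportional to b, and let P start at P0. Setting b to half its initial value gives P = P0 × K/(P0 + 2K). If depletion follows P = P0 × exp(−t/τ), the half-time is τ × ln(2 + P0/K).

With P0 and τ shared, a smaller K gives a longer half-time, so the ordinary ranking holds. Normalize the traces, measure half-times and compare them across cells. Provided the differences exceed the scatter, the late-decaying mutant ranks highest, followed by wild type and then the early-decaying mutant. These affinities remain apparent because real channels also involve cooperative gating.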